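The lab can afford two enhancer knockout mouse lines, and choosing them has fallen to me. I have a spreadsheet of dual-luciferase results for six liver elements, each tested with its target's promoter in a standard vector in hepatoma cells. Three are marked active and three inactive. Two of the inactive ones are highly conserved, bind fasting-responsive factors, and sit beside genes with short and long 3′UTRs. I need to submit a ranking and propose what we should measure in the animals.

My ranking is only as good as the word "inactive." These plasmids end in the SV40 polyadenylation site, which lets hardly any transcript escape processing. They can reveal added transcription, but an element that promotes cleavage at a poor site would land at the bottom of the sheet. I'll relabel those two as "no transcriptional enhancement detected; processing untested" and resolve them before we pay for mice.

First I'll look up each gene's proximal site in a 3′ end atlas. A short form that usually makes up less than about 30% would suggest weakness.

Next comes the decisive cloning. Each native promoter needs SV40 alone (A), SV40 plus enhancer (B), proximal site alone (C), and proximal site plus enhancer (D). The proximal fragment must fully displace SV40 and contain its upstream and downstream elements within about 100 base pairs, since a full UTR would confound cleavage with RNA turnover.

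From equimolar, Renilla-normalized transfections, I'll enter three columns: transcription as B/A, processing as (D/B)/(C/A), and overall output as D/C. Nothing moves up my ranking merely because B dropped.

Promising elements then get an RNA check with linearized plasmids, DNase treatment and random priming. The ratio of qPCR signal past the site to luciferase signal should fall with the enhancer. Decay after actinomycin D and start sites by 5′ RACE should stay the same.

Because direct evidence for such enhancers is slim, I'll also delete each in cultured cells. I'll assay long-isoform and total mRNA at baseline and with a fasting-like stimulus. An element that shifts their ratio deserves consideration beside the three active ones.

If we choose one, the animal protocol must include isoform measurements in fed and fasted liver. Total mRNA and protein could look normal despite a real change in 3′UTR choice, so I won't promise a protein phenotype from a brighter reporter.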